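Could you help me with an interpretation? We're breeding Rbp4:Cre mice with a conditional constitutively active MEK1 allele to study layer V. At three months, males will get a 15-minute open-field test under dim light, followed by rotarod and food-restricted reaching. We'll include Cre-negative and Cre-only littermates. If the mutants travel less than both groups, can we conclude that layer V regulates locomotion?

Your controls would tie the effect to the activated allele, but only the driver tells you where it acts. Drivers often work in places that their original characterization never covered, and the famous cells then collect the credit. In flies, a drop in sleep after stimulation with a "brain" driver can look like the brain balancing its books, yet probably arises in the nerve cord.

Your equivalent lies outside the nervous system, because Rbp4:Cre also recombines in liver. These mutants have enlarged livers, which neither control shares, and liver disease alone can reduce movement. That explanation is untested here, but you could be calling malaise a cortical phenotype.

So report lower spontaneous activity, and name liver pathology as a possible cause. Check liver-to-body weight ratios, and compare with the rotarod, which you should expect to be normal. A layer V claim needs a brain-restricted manipulation, such as local delivery of a Cre-dependent construct.

Please change the reaching protocol too, as these animals can become ill and die even at 90% of starting weight. Feed both genotypes freely except for a 2–4 hour fast before one 5-minute session a day, and inspect their condition daily.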